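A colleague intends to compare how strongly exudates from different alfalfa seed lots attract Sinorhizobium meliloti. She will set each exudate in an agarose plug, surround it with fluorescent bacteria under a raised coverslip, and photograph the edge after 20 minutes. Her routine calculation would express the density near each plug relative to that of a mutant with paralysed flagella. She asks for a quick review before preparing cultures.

The main change I recommend is a swimming reference. Her calculation assumes that immobile cells will be spread evenly up to the gel. For E. coli ∆fliC in shallow chambers, that assumption fails: the zone bordering an agarose plug is vacant at 20 minutes. It remains open whether paralysed rhizobia behave similarly, but a shortage of them at the edge could make an inactive exudate appear attractive.

She should start by splitting one wild-type suspension between exudate plugs and buffer-only plugs. Each lot's score is the density near its plug divided by the density in the same band at buffer. A matched mutant that swims but lacks chemotaxis, placed at exudate, would play the role that ∆tsr plays in E. coli serine assays.

She can check the paralysed strain against its parent at separate buffer plugs, imaging the entire depth on loading and after 20 minutes. Any gap should be measured and kept out of fluorescence ratios, without being interpreted as avoidance. She should rank the lots against wild type at buffer.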